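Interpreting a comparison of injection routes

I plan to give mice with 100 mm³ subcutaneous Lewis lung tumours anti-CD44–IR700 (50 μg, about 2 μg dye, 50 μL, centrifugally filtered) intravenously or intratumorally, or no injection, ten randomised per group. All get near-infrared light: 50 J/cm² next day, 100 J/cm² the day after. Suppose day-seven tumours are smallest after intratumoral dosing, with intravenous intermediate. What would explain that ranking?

The two routes deliver very different amounts of conjugate. A 100 mm³ tumour weighs about 0.1 g, so a rough intravenous uptake of 5–10% of the dose per gram supplies only 0.25–0.5 μg of antibody. CD44 on leukocytes and normal tissues may reduce that further. Direct injection places 50 μg at the site, and retaining even a tenth would give a tenfold or greater advantage.

That raises the possibility of phototoxicity without binding. The 2 μg of dye is about 1 nmol, initially around 10 μM across the tumour. However, IR700 is very hydrophilic, enters cells poorly and kills far more efficiently when held against a membrane by antibody. Filtration removes most free dye, and the day before illumination allows much of the unbound conjugate to drain while CD44-bound material stays. To explain the ranking, the unbound remainder would have to rival the killing by bound conjugate in a CD44-rich tumour. A minor contribution is more plausible.

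Injecting 50 μL could also damage tissue mechanically, but one such injection is unlikely to restrain fast-growing Lewis lung tumours for a week. Heating by light alone is covered by illuminating every group.

The likeliest explanation is therefore that intratumoral dosing leaves more conjugate bound to tumour CD44, producing more light-triggered membrane damage and cell death, while intravenous dosing delivers a smaller but effective amount. IR700 fluorescence before illumination would check the delivery difference, and an intratumoral isotype–IR700 group would measure any nonspecific share.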